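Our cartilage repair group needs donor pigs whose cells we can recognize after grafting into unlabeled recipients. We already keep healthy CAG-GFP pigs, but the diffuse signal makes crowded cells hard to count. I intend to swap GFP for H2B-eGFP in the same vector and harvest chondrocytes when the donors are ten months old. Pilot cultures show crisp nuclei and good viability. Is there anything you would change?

Yes, change how you express it. Pigs tolerate free GFP, but strong CAG-driven H2B-eGFP can bring severe neurodegeneration at three to five months despite normal cultures and newborns. Overexpression is the likely, though unproven, reason.

Use Cas9 to insert a promoterless internal ribosome entry site and H2B-eGFP into the ACTB 3′ untranslated region, preserving actin and its polyadenylation signal. Clone from heterozygous cells. Expect nuclei about half as bright, ample for counting, in donors that can mature and breed. Monitor both generations' gait well beyond five months, and confirm labeling in frozen cartilage.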